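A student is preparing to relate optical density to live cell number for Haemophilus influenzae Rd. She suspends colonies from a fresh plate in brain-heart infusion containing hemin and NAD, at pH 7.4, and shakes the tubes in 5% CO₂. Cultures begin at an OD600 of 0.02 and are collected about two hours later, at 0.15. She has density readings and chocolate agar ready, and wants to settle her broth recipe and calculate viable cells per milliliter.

Begin with what determines the count. If live cells N divide at rate μ and die at rate δ, then

dN/dt = (μ − δ)N.

Acid accumulates roughly in proportion to the biomass formed. With q as acid released per unit of biomass X, and β as the broth's buffer capacity,

pH(t) ≈ pH(0) − q[X(t) − X(0)]/β.

In an 18-hour culture, X is large, the pH has fallen, and μ has been near zero for hours. Survival then governs the count. That is when it pays to try starting as high as pH 9.0 and to choose by plate counts at harvest.

This student, however, collects at two hours and an OD600 of 0.15. Little biomass has formed, so the acid term is small, and the cells never enter stationary phase. With δ negligible, the first equation gives, after any lag,

N(t) ≈ N(0) exp(μt).

Only growth matters, and ordinary broth already supports it well. She should keep pH 7.4 and proceed as usual.

1. Dissolve 3.7 g of powder in 100 ml of water, autoclave for 15 minutes at 121 °C, and cool.
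2. Supplement with 10 µg/ml hemin and 2 µg/ml NAD.
3. Inoculate vented tubes and grow them at 37 °C and 200 rpm in 5% CO₂.
4. At collection, read the density against a supplemented broth blank and promptly make tenfold dilutions.
5. Spread 0.1 ml portions on chocolate agar, incubate overnight, and count plates bearing 30 to 300 colonies.

A volume v, in milliliters, of a D-fold dilution is expected to produce C = Nv/D colonies. Rearranging gives

N = CD/v, in CFU/ml.

Dividing N by the measured density gives her conversion factor, which she should average over three separate days. It applies to young cultures like these, in which nearly all the cells that scatter light are alive.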